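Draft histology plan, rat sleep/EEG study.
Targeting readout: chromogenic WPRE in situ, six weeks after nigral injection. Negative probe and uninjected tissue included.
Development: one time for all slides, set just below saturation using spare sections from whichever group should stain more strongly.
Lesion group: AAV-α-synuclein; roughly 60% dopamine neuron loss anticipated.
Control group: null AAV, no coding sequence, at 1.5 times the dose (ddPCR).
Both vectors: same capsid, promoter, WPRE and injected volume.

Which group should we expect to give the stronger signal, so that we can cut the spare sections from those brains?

The WPRE probe reports vector RNA, along with any accessible vector DNA, so its signal depends on both delivery and transcript accumulation. Matching capsid, promoter and volume removes the obvious differences in tropism, transcription and spread. The negative probe and uninjected tissue cover background, although neither can rank the groups.

Dose and survival appear to favor the control. With 1.5 times the genomes and 2.5 times the surviving dopamine neurons, simple multiplication gives nearly four times the signal. However, chromogen saturates locally, in the most heavily labeled cells. Losing 60% of the dopamine neurons reduces the number of stained cells without necessarily making the survivors paler, and transduced nondopaminergic neighbors may remain too. For setting development time, most of that apparent advantage disappears, leaving the modest dose difference.

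The α-synuclein coding sequence also does more than produce a toxic protein. It makes the WPRE-bearing RNA a normal, translated message. The null vector can still be transcribed, but its RNA has no intended reading frame and may be processed, exported or degraded quite differently. Any incidental short reading frames could also direct it toward decay. Identical promoters and WPRE sequences therefore do not guarantee equal probe target per genome, and a severalfold difference in RNA abundance would outweigh a 1.5-fold difference in dose.

There is consequently a real risk that the controls stain weakly while surviving lesion neurons stain intensely. A time chosen on control sections would then overdevelop the lesion slides and blur the boundaries needed to judge targeting. That reversal is plausible, but the construct descriptions cannot establish it, so choosing the lesion group alone would also be a gamble.

Cut spare nigral sections from both groups, ideally from two or three brains each, and develop them together in one short time course. Whichever group's darkest cells approach saturation first sets the time for all slides. If the other group is faint at that time, score its targeting by the location of signal above the negative controls.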